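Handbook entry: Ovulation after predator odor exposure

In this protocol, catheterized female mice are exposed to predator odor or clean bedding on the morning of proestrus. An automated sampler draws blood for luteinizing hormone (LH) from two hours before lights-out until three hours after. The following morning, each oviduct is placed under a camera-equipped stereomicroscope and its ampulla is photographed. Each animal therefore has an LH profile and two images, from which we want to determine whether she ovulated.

A flat profile with empty ampullae can arise when a mouse has not ovulated, or when she ovulated early and her oocytes have moved on. Neither the evening samples nor the photographs distinguish these histories.

1. Remove both oviducts with the ovary and a little uterus 16 to 17 hours after the expected LH peak, so that no segment is lost.
2. Confirm that controls have swollen ampullae containing cumulus-enclosed oocytes, because this validates the collection time.
3. After imaging, puncture swollen ampullae and count. **If an ampulla is flat or empty, tease open the whole oviduct in buffered saline.** This recovers oocytes that the photograph misses.
4. Record number and position, because ampullary oocytes indicate roughly normal timing and lower ones suggest early release.
5. Enter "no ovulation detected by collection" only after two complete, empty searches. Flag damaged tubes, which may have lost oocytes. Later ovulation remains possible.
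6. Score LH separately, since position does not demonstrate an early surge.

Evidence for early ovulation after stress is limited, so confirm it by collecting sooner in another cohort.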